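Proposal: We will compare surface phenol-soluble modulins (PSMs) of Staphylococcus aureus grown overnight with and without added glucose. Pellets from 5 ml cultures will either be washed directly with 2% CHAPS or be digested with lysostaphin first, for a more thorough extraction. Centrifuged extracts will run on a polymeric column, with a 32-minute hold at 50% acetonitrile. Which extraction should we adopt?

Review: Coelution of PSMα1 and δ-toxin is the customary objection, but your hold separates them. I am more concerned with what gets left behind between sample and detector, because a target caught in bulky material can vanish during handling and appear never to have existed. The protein vimentin forms large bundles with zinc, yet electron microscope grids show little, probably because the bundles attach poorly or wash off.

Your second option creates bulky material and then spins it away. Released proteins or lipids may take PSMs along, although this explanation is untested. You would underestimate the peptide, and any unequal loss could pass for a glucose effect.

Choose the direct wash. Lysostaphin followed by CHAPS releases more proteins but recovers less PSM than CHAPS on intact cells, though the size of the gap in your strain is unknown. Vortex each pellet for 10 minutes in 300 µl of extractant, then spin at about 20,000g for 5 minutes. CHAPS works, as does 6 M guanidine hydrochloride, which is easy on the column. Report extractable surface PSM, and do not add a cleared lysate as a "total".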